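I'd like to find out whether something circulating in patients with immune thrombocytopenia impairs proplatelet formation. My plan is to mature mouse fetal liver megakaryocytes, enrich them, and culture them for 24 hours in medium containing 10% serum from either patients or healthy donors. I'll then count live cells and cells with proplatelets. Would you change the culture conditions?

I would keep them. When serum is merely a routine supplement, leaving it out after enrichment can get more mouse megakaryocytes to form proplatelets. That outcome varies by lab and calls for a side-by-side check before adoption.

Your sera, though, are the samples under test, so removing them would remove the experiment. The healthy donor wells already provide the right baseline.

Process all sera alike, share each cell preparation across both groups, and match plating density and thrombopoietin. Then run the assay with 10% serum in both groups.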